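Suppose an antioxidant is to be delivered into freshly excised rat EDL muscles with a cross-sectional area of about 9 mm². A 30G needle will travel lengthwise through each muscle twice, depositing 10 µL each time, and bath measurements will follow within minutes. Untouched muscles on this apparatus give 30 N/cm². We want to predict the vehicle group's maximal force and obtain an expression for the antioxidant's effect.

A treated muscle is punctured, receives fluid and encounters the agent. Write its force as F = U × p × v × a, where U is untreated force and each factor is the fraction remaining after one event.

Two needle sections, each 0.31 mm across, total 0.15 mm², suggesting p ≈ 0.98. But that assumes the needle meets only fibers lying directly end-on to it. EDL fibers are short and oblique, so a lengthwise track may disable many more. This explanation is untested, but the practical starting value is p ≈ 0.7. For 20 µL of saline, v ≈ 1.

Predicted vehicle force is therefore 30 × 0.7 × 1 = 21 N/cm².

To isolate each factor, measure untreated (U), needle-only (N), vehicle (V) and antioxidant (F) groups with matched timing and fixed needle paths. Then p = N/U, v = V/N and a = F/V. Using F/U would charge the puncture loss to the antioxidant.

Measure at 100–200 Hz, since lower frequencies can hide the deficit. Evidence for 0.7 is thin, so substitute your own ratio once you have it.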